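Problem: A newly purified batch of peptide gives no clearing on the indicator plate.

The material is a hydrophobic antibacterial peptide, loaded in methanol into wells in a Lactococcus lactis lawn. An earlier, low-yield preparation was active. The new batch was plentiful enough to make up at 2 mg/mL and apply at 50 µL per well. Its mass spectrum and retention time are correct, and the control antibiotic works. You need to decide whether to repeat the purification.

Dilute the same stock across several orders of magnitude and test it beside the undiluted material. A hydrophobic peptide can produce its largest zone at a low dose and none at ten times that dose. Limited solubility would only make the response level off, so it is easy to mistake such a blank for a failed batch.

1. Load 0.05, 0.5, 5, 50 and 100 µg, each in 50 µL, plus methanol alone. Record concentration as mass divided by volume, here 0.001 to 2 mg/mL.
2. If zones appear, add roughly twofold steps above and below the best dose. Pay particular attention to the gap between the highest active dose and the next blank.
3. Separate wells by the widest pilot zone plus a margin. The middle doses may need the most room.
4. Repeat the blank high doses next to an active dilution from the same tube. If only the dilution inhibits, you can exclude a degraded stock or an insensitive lawn as the explanation.
5. If you are also checking analogs, start near the parent's best dose, but complete the whole series before rejecting any.
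6. Graph all doses, blanks included, and state the lowest active, best and highest active doses. Do not force a rising or saturating fit across a fall. If zones grow steadily, use the standard analysis within the tested range.

To explore a decline, inspect the wells for precipitate and run broth dilutions, reading every concentration. Continued inhibition in concentrated broth cultures would suggest poor delivery through agar, although neither check is a validated diagnostic. Aggregation and a protective bacterial response are both untested explanations.

Evidence for this behavior is very limited, and neither its frequency nor its occurrence in liquid culture is established. Find the range again whenever the compound, organism or conditions change.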